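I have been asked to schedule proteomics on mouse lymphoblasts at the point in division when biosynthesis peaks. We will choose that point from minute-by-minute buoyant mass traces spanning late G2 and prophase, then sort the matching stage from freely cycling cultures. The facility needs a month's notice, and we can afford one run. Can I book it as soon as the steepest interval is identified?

The usual objection is that arresting cells to collect them suppresses growth, but ours will be cycling freely.

What bothers me is that the schedule rests on equating everything gained with one particular kind of gain. When a signal accepts several contributors, the named one gets credit for them all. Routine antibody assays for the blood protein ANGPTL3 do this, counting apparently inactive single chains together with the active three-chain form and overstating the inhibitor available.

In my traces, the additional contributor would be the swelling that follows mitotic entry, possibly through the ions it brings. A cell gaining 2% in a quarter-hour needs only another 0.3% to look about 15% faster. I could spend our single run on a peak of swelling.

That peak can arise even while protein synthesis increases, so a matching translation result won't justify booking. First I'll schedule weighings with vehicle and with EIPA, starting at 10 µM, added one to four hours before mitosis and maintained. I need suppressed swelling, intact G2 growth and an entry marker independent of swelling. I'll also compare ten-minute O-propargyl-puromycin pulses with and without EIPA. If translation is unchanged, I'll choose the stage from the inhibited traces. If it falls, those traces cannot settle the choice.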